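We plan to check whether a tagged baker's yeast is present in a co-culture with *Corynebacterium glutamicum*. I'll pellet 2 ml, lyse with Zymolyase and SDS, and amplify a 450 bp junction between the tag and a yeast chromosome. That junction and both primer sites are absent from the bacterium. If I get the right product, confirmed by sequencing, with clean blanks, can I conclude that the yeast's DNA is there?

You're applying a supposedly selective reagent to mixed cells, and such reagents can carry extra activities that reach unintended targets. Zymolyase contains protease besides glucanase, which may be why, with mixed detergents and DTT, it can release long DNA from *C. glutamicum*. Some of your extract could well be bacterial.

That would matter if you were treating total DNA as a measure of yeast. But no amount of bacterial DNA can supply a junction that exists only in your tagged strain. So yes, the conclusion holds. Use your normal lysis and run the PCR as planned.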